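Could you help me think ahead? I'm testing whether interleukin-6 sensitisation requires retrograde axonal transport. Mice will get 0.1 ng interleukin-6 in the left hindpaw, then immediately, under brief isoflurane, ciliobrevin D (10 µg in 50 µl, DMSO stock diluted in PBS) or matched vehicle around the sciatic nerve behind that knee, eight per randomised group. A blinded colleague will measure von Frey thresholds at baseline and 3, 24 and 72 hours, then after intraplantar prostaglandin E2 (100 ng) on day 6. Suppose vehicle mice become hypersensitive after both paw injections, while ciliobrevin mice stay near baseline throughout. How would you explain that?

Let's start with what ciliobrevin D needs. It was developed in cultured cells, where it reaches dynein easily, whereas our axons sit behind a perineurium. We are injecting roughly 0.5 mM, against tens of micromolar used in culture, so a lipophilic compound could plausibly get enough inside. Poor penetration would also tend to produce no protection.

We also need the nerve to keep conducting, which hardly matters in a dish. Could ciliobrevin simply numb the paw? A substantial block should lift thresholds above baseline and wear off within hours. To explain our result, it would have to cancel hypersensitivity almost exactly at 3, 24 and 72 hours, and again on day 6. That is unlikely after one dose, and lasting nerve damage would need the same coincidence.

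So our likeliest explanation is that interleukin-6 generates a signal in the paw's sensory endings that dynein carries towards the dorsal root ganglia, where it drives hypersensitivity and priming. Interrupting that early traffic prevents priming, leaving the later low dose of prostaglandin E2 with little effect even after the drug has gone. This supports a requirement for retrograde transport in establishing sensitisation, although the evidence rests on one inhibitor and does not identify the cargo.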